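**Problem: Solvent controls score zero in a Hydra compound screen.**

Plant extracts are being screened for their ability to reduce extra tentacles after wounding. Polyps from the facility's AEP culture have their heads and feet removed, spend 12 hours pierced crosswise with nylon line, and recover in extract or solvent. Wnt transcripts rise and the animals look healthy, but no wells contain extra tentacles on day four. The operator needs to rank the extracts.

**Likely cause:** AEP can have a baseline of zero in this assay, leaving nothing for an extract to reduce. It upregulates Wnt genes just as the responsive strains Basel and 105 do, so the transcript measurement confirms only that wounding registered.

**Remedy:** Leave the extracts unranked and validate the animals before adjusting doses.

1. Prepare Basel and your AEP stock together, amputating both ends immediately before 12 hours of transverse impalement.
2. Include impaled intact Basel as a negative control.
3. Count ectopic tentacles per polyp four days after injury. If amputated Basel responds and AEP does not, move the screen to Basel.
4. Set group sizes from this pilot, since the evidence on strains is narrow and your frequencies may differ.
5. Repeat the screen with a reference group recovering in 5 µM iCRT14. It should form fewer ectopic tentacles than a group in 0.05% DMSO.

**If you switch to lengthwise threading:** Cut away the oral half at 12 hours. Otherwise its regenerating end suppresses aboral heads, and even Basel controls may score near zero.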